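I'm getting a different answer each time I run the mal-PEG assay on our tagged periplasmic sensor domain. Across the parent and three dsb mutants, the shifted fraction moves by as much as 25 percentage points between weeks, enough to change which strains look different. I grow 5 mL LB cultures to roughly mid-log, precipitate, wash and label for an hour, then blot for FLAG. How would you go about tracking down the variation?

My first suspect is the state of the cultures at harvest. Background oxidation in dsb mutants depends on oxygen, growth rate and the cystine in LB, all of which can drift between weeks. Next comes incomplete labeling from residual acid or hydrolyzed mal-PEG, followed by uneven transfer of PEGylated protein.

To separate these, grow three cultures of your most variable strain, split each into identical TCA pellets and freeze at −80 °C. Label sets on different days, then run everything together on duplicate blots. Differences between labeling days implicate chemistry, and differences between blots implicate transfer or detection. If both agree, compare next week's cultures against the remaining pellets.

For growth, fix the LB lot, vessel and shaking speed, dilute overnights 1:200, and harvest at OD600 0.45 to 0.55 directly into cold TCA at 10% final. If cultures still vary, switch to cystine-free defined medium. If a dsbA mutant then stays too close to the parent to call, grow the strains with glucose in completely filled screw-cap tubes beside an aerated set, since background oxidation can mask the defect even with matched aeration.

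For labeling, wash twice with cold acetone and dissolve completely in 1% SDS, 200 mM Tris pH 7.5 and 1 mM EDTA, already containing fresh 3 mM mal-PEG. Warm the bottle before opening to prevent condensation.

For blotting, use wet transfer and unsaturated exposures. Free PEG distorts lanes, so reprecipitate if they smear. Include a frozen reference pellet and a reduced control every time, washing out the DTT before labeling.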